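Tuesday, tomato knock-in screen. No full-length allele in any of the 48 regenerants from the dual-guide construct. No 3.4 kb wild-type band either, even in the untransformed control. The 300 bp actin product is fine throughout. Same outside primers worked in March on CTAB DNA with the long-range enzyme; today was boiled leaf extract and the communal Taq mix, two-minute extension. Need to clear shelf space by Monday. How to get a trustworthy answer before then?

My control failed, so all 48 are still unscored. Boiled extract, Taq and two minutes probably can't manage 3.4 kb, and actin only shows that short products amplify.

1. Today I'll start CTAB preps, freezing spare leaf from each plant.
2. On Wednesday I'll test the March enzyme and programme on fresh control DNA and any March DNA, extending long enough for the knock-in. If only fresh DNA fails, I'll dilute it tenfold or clean it. If both fail, I'll replace reagents.
3. On Thursday I'll run all 48, adding both junction PCRs because wild type can outcompete the knock-in.
4. On Friday I'll discard only plants with a clear wild-type band, no larger product and neither junction.

Anything unresolved stays, as a cutting if space is tight.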